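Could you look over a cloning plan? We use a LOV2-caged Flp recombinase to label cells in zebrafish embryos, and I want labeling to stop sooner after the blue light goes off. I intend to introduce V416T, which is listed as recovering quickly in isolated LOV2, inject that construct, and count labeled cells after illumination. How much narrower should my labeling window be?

The listed rate cannot tell you. In yeast LOV2–Cre, fast and slow mutations often cause dark activity, V416T included. If those residues also stabilize the dark fold, your Flp could label cells permanently before illumination. Labs report differing outcomes, so test it in embryos.

Inject several variants and the parent, each with lit and unlit siblings raised identically. Discard leaky or unresponsive constructs. Compare the rest at 10- and 60-second periods with 10–50% illumination. Choose one that trails the parent under sparse light but catches up at 50%, and otherwise keep the parent.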